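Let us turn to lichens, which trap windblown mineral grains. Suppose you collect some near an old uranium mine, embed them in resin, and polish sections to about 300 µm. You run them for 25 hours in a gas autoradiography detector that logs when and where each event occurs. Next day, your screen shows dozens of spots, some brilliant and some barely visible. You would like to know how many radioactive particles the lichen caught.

A long-lived radioactive source emits at a constant average rate throughout your measurement. That gives you a way to recognize it, and you need one, because this detector also makes spots from dust and surface air pockets, probably through electrical discharge.

Could you use brightness? You would lose faint particles and keep bright artifacts. Spectra are unreliable here too. And if you slide the sample sideways, its air pockets go along, just as its particles do.

So take each spot, even the brightest, and sort its timestamps into 25 hourly bins. Plot the fraction of its counts in each. A particle gives you a flat line with counting noise. An air pocket usually grows for something like four to ten hours and then settles, which is why you must keep the beginning of the run. Dust and electronic faults generally start high and sink. Either kind of artifact may also jump around. Short-lived nuclides fall as well, but exponentially, according to their half-lives.

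How flat is flat enough? Subtract the mean from each raw bin count, square the difference, divide by the mean, and add up the results. Compare that sum with a chi-square distribution whose degrees of freedom are the number of bins minus one. Join bins until the mean is above five, and remember that a handful of counts cannot establish steadiness.

Now lay the map over an electron micrograph. A growing signal on a hole is very probably false. If you remain unsure, polish below 100 µm, where pockets cause little trouble, blow off the dust and measure again, accepting that you will lose some grains. Check steady spots by elemental mapping, though a faint real source may escape it.

Finally, give the thickness and three totals: steady, probably artifactual and unresolved. Even your steady total is incomplete, since uranium alphas emerge from only about the outermost 20 µm.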